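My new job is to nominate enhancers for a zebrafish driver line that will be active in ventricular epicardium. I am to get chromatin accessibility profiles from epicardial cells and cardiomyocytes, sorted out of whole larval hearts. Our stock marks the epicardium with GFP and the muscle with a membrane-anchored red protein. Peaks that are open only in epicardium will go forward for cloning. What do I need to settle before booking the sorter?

I should first locate any double-positive epicardial cells in confocal stacks of intact hearts at the sorting age. Some ventricular epicardium in larvae shows weak myocardial membrane signal, and nobody knows why. Excluding it would cost me cells my driver must label and probably favour outflow tract enhancers. Including it is workable, though the resulting purity is uncertain, so I would reserve cells to compare epicardial and sarcomeric transcripts against red-only cardiomyocytes. That catches only gross contamination. If the stacks place double positives on the ventricle, I will keep those singlets and run that check.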